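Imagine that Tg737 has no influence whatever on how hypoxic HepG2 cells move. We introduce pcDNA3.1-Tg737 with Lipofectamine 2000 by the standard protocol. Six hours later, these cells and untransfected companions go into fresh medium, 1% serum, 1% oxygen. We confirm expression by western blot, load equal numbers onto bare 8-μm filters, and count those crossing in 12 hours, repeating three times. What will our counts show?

With Tg737 assumed inert, any difference must come from the transfection itself, since only one group receives lipid and DNA. A standard six-well transfection uses roughly 2.5 to 4 µg of DNA and 5 to 10 µl of reagent in about 2 ml. HepG2 cells generally tolerate six hours of this, with a rough viability loss of 5 to 15%. The medium change ends exposure to free complexes before low serum and hypoxia begin.

Most of that loss never reaches the filter, because dead, detached cells leave with the medium and equal numbers are loaded afterwards. What remains is delayed injury or altered adhesion among survivors. As a rough illustration, if a third of the cells carry a substantial plasmid load and those cross 20% less often, the total falls by about 7%. Halving the count would require the equivalent of immobilising half the loaded cells, which would usually accompany obvious rounding or poor viability. A small deficit is thus plausible, but a large one is unlikely at a standard dose.

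The other question is whether the 12-hour window magnifies a small difference. HepG2 cells double in roughly one to two days, and more slowly in 1% serum, so a modest growth lag contributes only a few percent. Attachment takes a few hours at most, and bare filters impose no matrix digestion step. These cells also migrate slowly enough that the supply above the filter should not run out. Absolute counts may be low, especially without a serum gradient, but that applies to both groups.

The counts should be about equal in transfected and untransfected cells, perhaps slightly lower after transfection, despite a clear Tg737 band on the blot. If a substantial gap did appear, an empty-vector transfection would be needed to identify it as an effect of delivery.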